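A speech researcher would naturally assume that software set to cancel the variation in a speaker's vowels delivers uniform vowels to the headphones. Much of the variation can survive, probably through errors in tracking and filtering. If the speaker goes on correcting each vowel, the corrections may be wrongly declared independent of hearing.

Pharmacologists meet something similar in the β2 adrenergic receptor. A mutant described as uncoupled from signalling can still give a substantial calcium response when overexpressed, probably because abundance and amplification let a little working receptor go far. In both cases, a reduction has been taken for a removal.

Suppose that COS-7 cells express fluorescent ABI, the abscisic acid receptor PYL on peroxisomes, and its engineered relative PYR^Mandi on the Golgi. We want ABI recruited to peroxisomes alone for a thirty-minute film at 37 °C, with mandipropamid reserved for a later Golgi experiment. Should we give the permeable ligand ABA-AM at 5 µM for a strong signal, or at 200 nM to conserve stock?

The first option relies on a modified component doing nothing under heavy stimulation, which is when any surviving activity is most likely to show. The redesign of PYR^Mandi corresponds to the software setting or the uncoupling mutation, and a generous dose supplies the magnification. Some ABI would reach the Golgi in a film meant to show peroxisomal recruitment alone.

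The analogies cannot tell us which ligand leaks or at what dose. It is a particular fact of this pair that 5 µM ABA-AM weakly joins ABI to PYR^Mandi despite competition from PYL, probably through leftover affinity. Mandipropamid at that dose has no detectable effect on PYL.

Choose 200 nM ABA-AM, which holds unwanted binding under 10% and engages PYL within ten minutes. Before filming, compare ABI's overlap with each organelle before and after dosing, and confirm that the peroxisomal signal is sufficient.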